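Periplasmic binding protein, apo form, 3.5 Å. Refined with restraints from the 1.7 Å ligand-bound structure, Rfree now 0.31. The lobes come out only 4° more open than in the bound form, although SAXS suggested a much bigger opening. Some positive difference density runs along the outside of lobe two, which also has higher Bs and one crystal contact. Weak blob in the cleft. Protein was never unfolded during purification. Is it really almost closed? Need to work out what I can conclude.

You can't conclude that yet. My first suspicion is that lobe two is misplaced, with the starting model and restraints holding it too closed. Positive density along its outer edge and high Bs both fit that.

To test it, rerun molecular replacement with the lobes as separate search models, omitting the hinge. Refine them as rigid bodies, then with one TLS group per lobe and reference restraints only within each lobe. Follow that with a REFMAC run using jelly body in place of the reference restraints, so the model can relax away from the bound form. Keep the same free set. If the angle grows, the difference density clears and Rfree falls, you have your answer. If it returns to 4° from several more open starts, the closure is real, and leftover density may reflect a minor open population.

The next possibility is that the protein isn't apo. These proteins often carry ligand through purification, so superpose the bound structure and see whether the blob matches the ligand site. You won't identify it at 3.5 Å, so use native MS or LC-MS of a denatured sample. If it is occupied, unfold in 6 M guanidine, wash, refold and recrystallise.

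Finally, packing may have selected a closed state that is rare in solution. Fit both models to the SAXS curve with CRYSOL, ideally using data from the same batch with and without ligand.

For now, you can say that the crystal appears nearly closed, with occupancy unresolved, while SAXS favours a more open average in solution.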